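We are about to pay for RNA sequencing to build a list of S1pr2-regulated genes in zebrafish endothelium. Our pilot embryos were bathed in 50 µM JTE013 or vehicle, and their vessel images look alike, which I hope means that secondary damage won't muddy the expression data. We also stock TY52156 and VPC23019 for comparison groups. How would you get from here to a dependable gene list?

Hold the sequencing until you can demonstrate S1pr2 blockade. Despite its mammalian label, 50 µM JTE013 is not expected to rescue zebrafish S1pr2 overexpression. Your alternatives also stray: 100 µM TY52156 targets S1pr1, and 50 µM VPC23019 seemingly hits S1pr1, S1pr2, S1pr3a and S1pr5a. Support for these profiles is thin, so test them. Overexpress those four receptors individually by mRNA injection at the one-cell stage, give antagonist or vehicle from 5.5 to 24 hours post fertilization, and compare phenotype frequencies. Sequence a treatment that rescues only S1pr2, or use s1pr2 knockouts if none does.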